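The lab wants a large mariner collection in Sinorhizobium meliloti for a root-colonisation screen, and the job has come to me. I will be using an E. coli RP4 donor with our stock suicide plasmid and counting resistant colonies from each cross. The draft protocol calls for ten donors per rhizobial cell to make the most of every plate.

What stands out is a tenfold donor excess with no entry exclusion on the plasmid. In E. coli that combination depletes recoverable recipients, and expressing trbK from the transposon protects them. I don't know whether either holds for Sinorhizobium. I'll make a trbK version and run both plasmids at 1:1 and 10:1, plus recipients alone, with matched recipient numbers and mating times. I'll count all recipients and mutants per cross. Equally good yields mean keeping the stock plasmid, while a gain means switching to trbK at its best ratio.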